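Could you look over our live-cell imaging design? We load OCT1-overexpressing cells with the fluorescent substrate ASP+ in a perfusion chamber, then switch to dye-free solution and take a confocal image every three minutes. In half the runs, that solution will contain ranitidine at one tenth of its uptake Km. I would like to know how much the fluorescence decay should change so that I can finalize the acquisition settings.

Image at the switch and every ten seconds initially, and allow for slower fading with ranitidine. External occupancy, S/(Km + S), is about 9%, which tempts you to predict slightly faster exchange. Yet a second OCT1 substrate well below its Km can inhibit efflux enough to roughly double retention within two minutes, before your first planned frame. Perfusion keeps supplying ranitidine, which could accumulate and obstruct export from inside.

That mechanism is unproven, and the size rests on a different pair. Yours could also stimulate efflux or do nothing, so test it this way.

1. Load chambers equally and normalize each background-corrected trace to time zero.
2. Calculate ranitidine-to-buffer signal ratios through the first minute and at 2, 5 and 10 minutes. Ratios above one indicate retention.
3. Run empty-vector and bleaching controls. Confirm dye content in extracts, since ASP+ fluorescence depends on its surroundings, and measure ranitidine there too.
4. Plot ln(ratio) against time. If it rises and flattens, do not summarize each trace with one exponential.

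Do this even if ranitidine barely inhibits dye uptake.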